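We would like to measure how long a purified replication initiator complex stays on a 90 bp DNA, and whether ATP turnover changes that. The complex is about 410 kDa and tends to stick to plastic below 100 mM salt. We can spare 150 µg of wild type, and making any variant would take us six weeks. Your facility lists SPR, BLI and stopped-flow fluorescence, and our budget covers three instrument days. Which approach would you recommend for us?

I'd choose SPR, with biotinylated DNA on a streptavidin chip. It follows dissociation over seconds to tens of minutes and lets you change nucleotide during the wash. Your 150 µg makes about 18 ml at 20 nM, which is ample.

Immobilise only 20 to 50 RU of DNA and flow at 50 µl/min or more to limit rebinding. Use HEPES buffer with 150 mM salt, 5 mM magnesium and 0.05% Tween 20 to control sticking, with a blank reference channel and a mutated-site control. Inject 2 to 50 nM complex, follow dissociation for 15 to 30 minutes, and try 1 M NaCl for regeneration.

Skip the variant for now. If your complex is yeast ORC, the usual hydrolysis mutant, Orc4-R267A, can also lose ATP-stimulated DNA binding at this salt, so you would need to check its binding beside wild type before attributing any difference to turnover. Load wild type in ATP, then wash with 1 mM ATP, ATPγS, ADP or no nucleotide, subtracting matched blanks. Also load in ATPγS, since bound nucleotide may exchange slowly. Slower release in ATPγS suggests that hydrolysis promotes departure, though the analogue is an imperfect mimic and is slowly hydrolysed. Include unlabelled competitor DNA in one wash, as faster release can reveal rebinding. For a single exponential, mean residence time is 1/koff.

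Spend day one optimising, day two comparing nucleotides and day three replicating. Switch to stopped-flow with labelled DNA and a competitor chase if release takes under a few seconds or the complex sticks to the chip. BLI is adequate for rough ranking, but more prone to rebinding.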